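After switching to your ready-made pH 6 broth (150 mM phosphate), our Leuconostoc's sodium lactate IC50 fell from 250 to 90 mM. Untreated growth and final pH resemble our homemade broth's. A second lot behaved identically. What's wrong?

My best bet is that our phosphate is strengthening lactate inhibition, assuming your broth contains much less buffer. Strong buffer can do this while leaving untreated growth normal. At pH 6, 150 mM phosphate adds roughly 0.19 M ionic strength, which Leuconostoc may tolerate alone but not with sodium lactate on top. Two matching lots point to the formulation.

Next is metal availability. High phosphate can tie up manganese and magnesium, and lactate also binds them, so a shortage might appear only in treated cultures. Less likely is a pH difference in the dosed wells, which untreated controls would miss. A drop of 0.3 units roughly doubles the undissociated lactic acid.

To separate these, run lactate series from one pH 6 stock and one inoculum in our broth and in yours with 0, 10, 50 and 150 mM added phosphate, each against its own lactate-free control. Include a series in yours with 190 mM NaCl replacing the phosphate. Add an equimolar NaCl series without lactate in both original broths, and measure starting and final pH near the IC50.

If phosphate reproduces the shift, use the weakest buffer that holds pH within 0.3 units. If NaCl reproduces it too, or alone inhibits sooner in ours, ionic or osmotic stress is likely. If only phosphate does, try adding 0.2 mM manganese sulfate and 1 mM magnesium sulfate, watching for haze. If pH differs, adjust after dosing.

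Should added phosphate change nothing, compare the peptone and yeast extract, which supply osmoprotectants. Meanwhile, use your homemade broth for continuity, and don't pool IC50s across media.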